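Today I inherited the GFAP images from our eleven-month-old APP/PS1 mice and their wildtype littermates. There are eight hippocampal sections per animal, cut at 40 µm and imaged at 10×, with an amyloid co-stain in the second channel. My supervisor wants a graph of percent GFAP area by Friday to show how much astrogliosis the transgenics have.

What would that percentage contain? At this age I expect GFAP-rich clusters around plaques, but astrocytes between plaques may have lost signal. Summed over the hippocampus, the transgenics could score below wildtype while being plainly gliotic. I need a second number for the clusters alone.

I'll outline the whole hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare, then apply one threshold to the calibrated 8-bit images. On that same mask I'll run Analyze Particles at 1400–Infinity µm², with any circularity and Show set to Masks. I'll skip watershed and hole filling, which would split or inflate clusters. Pilot images should confirm that the cutoff drops most lone astrocytes before I lock it.

For each mouse and region, total coverage is 100 × summed positive area / summed region area. Clustered coverage substitutes the retained area. Friday's graph gets both, by subregion, with statistics allowing for litter and multiple comparisons.

I shouldn't assume a reversal, because reports are mixed and most find increased total coverage. I'll inspect overlays, try neighboring settings, and see whether the clusters sit on amyloid.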